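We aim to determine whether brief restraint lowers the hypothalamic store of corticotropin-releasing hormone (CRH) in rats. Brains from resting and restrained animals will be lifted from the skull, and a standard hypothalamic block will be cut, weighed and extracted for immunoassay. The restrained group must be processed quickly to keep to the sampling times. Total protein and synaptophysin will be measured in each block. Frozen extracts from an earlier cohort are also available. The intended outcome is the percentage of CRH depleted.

Every block will be inspected for an intact median eminence before extraction. Much of the hypothalamic CRH lies in terminals in this tiny structure, which can tear away with the pituitary stalk as the brain is lifted. If hurried removal tears it more often, restraint will appear to empty the store. Weight, protein and synaptophysin would barely change, because they come from the entire block.

The same hazard affects crab pericardial organs, where losing the regions rich in ecdysis-triggering hormone can mimic about 95% depletion while the widespread peptide CCAP holds steady. That figure does not transfer to rats, so we will measure our own artifact.

1. We will double-label sections for CRH and each candidate reference. A marker will count as a recovery control only if it is concentrated in the same region.
2. An observer blind to treatment will score photographs of each block. Exclusions will rest on anatomy alone and be reported by group. Amounts will be given per whole block.
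3. Within resting animals, we will compare complete blocks with blocks whose median eminence has been deliberately removed. If trimming reproduces the group difference, unscored samples cannot demonstrate depletion.
4. Using verified blocks taken immediately before and after restraint, we will calculate 1 − (mean after / mean before), with a confidence interval. Separate brains will be stained to see whether terminals remain but hold less CRH.
5. We will test release in closely timed blood samples, confirming that immunoreactivity co-elutes with synthetic CRH on HPLC. Direct measurement requires pituitary portal blood. If that is impractical, plasma ACTH will be reported as indirect evidence.
6. Where CRH is measured, concentration × volume of the sampled compartment will show whether stores could supply that amount. This ignores flow and clearance, so it cannot give the fraction released.

Archived extracts without anatomical records will be reported as amounts recovered. We will state that unequal tissue loss could explain any difference and give no depletion percentage.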